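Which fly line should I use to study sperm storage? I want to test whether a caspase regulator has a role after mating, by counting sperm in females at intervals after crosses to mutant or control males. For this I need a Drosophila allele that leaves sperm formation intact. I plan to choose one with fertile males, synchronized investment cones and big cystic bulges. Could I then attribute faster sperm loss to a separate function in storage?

Your claim of intact sperm formation rests on three signs that can all be present when about half the cysts are defective. Only one mutant is known to behave this way, and the general frequency is unknown. If yours does too, a storage difference might originate in the testis.

Before the storage assay, compare your allele with a matched control by electron microscopy, using no fewer than two to three testes each. Sperm counts are no substitute. Find the centrally placed cysts with differentiated mitochondrial derivatives, so that normal immature sharing of cytoplasm isn't counted. Score whether every one of the 64 spermatids has its own membrane, then score leftover cytoplasm independently, because wrapped spermatids can still retain it. Read the control the same way, as cysts still in progress can mimic failures.

If neither fault clearly exceeds the control level, proceed, giving the counts and noting that only a large defect was tested for. If either does, report it, and don't claim a separate storage function from this allele alone.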